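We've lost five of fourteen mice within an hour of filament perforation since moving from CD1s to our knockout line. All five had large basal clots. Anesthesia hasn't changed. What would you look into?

My best bet is that the new mice are bleeding more for their size. Knockouts are often on a B6 background and much smaller than CD1s, so your usual filament and depth may make a larger tear. Compare weights, try 6-0 if you use 5-0, and withdraw at the first ICP rise.

Next, consider the gene itself, particularly if it affects clotting, vessel walls or blood pressure. Run wild-type littermates alongside, blinded. Similar losses implicate background or technique, while knockout-only deaths justify checking bleeding time and blood pressure.

Review any ICP traces too. A sustained plateau or second rise suggests continued bleeding or rebleeding. If ICP settles but breathing fails, lighten anesthesia and ventilate through the bleed, since tolerance varies by strain.

If losses persist, trace the filament in a fresh cadaver. B6 mice may perforate more proximally, where the internal carotid bends just inside the skull, though whether that affects survival is unknown.

Report these deaths by genotype, as they could be your phenotype.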